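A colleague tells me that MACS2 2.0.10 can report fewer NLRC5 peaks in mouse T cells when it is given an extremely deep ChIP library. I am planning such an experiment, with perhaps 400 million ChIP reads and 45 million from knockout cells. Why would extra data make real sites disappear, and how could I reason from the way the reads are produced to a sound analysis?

Sequencing samples fragments from a library, so a random subset of reads has the same expected enrichment as the whole, only at lower depth. Subsampling therefore cannot create a binding site. Yet in your setup, the whole library gives only about half as many peaks as its subsets, and real sites are among those lost.

Two things rise as ChIP reads accumulate. One is the imbalance with the control, for which MACS2 must scale. The other is absolute depth, which might act through saturation. Either could be responsible, so a deeper control might not help. Subsampling lowers both, which gives the first step: draw 30 million reads at random.

One draw can show a chance peak, so make five and look for recurrence. To isolate the effect of read number, call all five and the whole library with the same control and defaults (q = 0.05), then compare coordinates.

Library artifacts also recur, so recurring peaks missing from the full call need a biological replicate or ChIP-qPCR against the knockout. If they pass, build the list from the subsets. If none is missing, keep the full call.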